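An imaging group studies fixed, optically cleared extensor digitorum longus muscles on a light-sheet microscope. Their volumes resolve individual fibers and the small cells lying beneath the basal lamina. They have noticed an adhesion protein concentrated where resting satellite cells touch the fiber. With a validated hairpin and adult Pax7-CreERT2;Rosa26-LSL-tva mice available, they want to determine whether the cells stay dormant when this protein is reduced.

Begin with what puts an activated cell in the image. Let b be the fraction activated without knockdown, and k the chance that knockdown activates a cell that would otherwise rest. In a simple model, the activated fraction is b + (1 − b)k, so the difference from controls is (1 − b)k. Injuring the muscle to promote infection pushes b upward and shrinks that difference. Waiting for healing does not help, because the result then reflects repair and the return to rest. The muscle must stay intact.

Next consider the number of scorable cells, which is the number imaged multiplied by the fraction transduced. RCAS's preference for mitotic cells suggests that this fraction would be negligible, but repeated systemic exposure can make it large enough. Only a countable sample is needed.

Finally, a labeled cell that activates may remain single and express MyoD, or fuse and pass its label to a fiber. Both fates must be counted, and total Pax7 numbers can miss them. The procedure follows from these points.

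1. Induce TVA with tamoxifen. Three days later, start three daily tail-vein injections of concentrated RCASBP(A) bearing mCherry and the targeting or scrambled shRNA.
2. Verify in some animals at 72 hours that fibers lack label, which argues against direct fiber infection.
3. Three weeks after dosing, fix the other muscles immediately. Stain for laminin with Pax7 or MyoD, and check that clearing preserves mCherry and that antibodies reach the center.
4. In each mouse, count labeled single cells S, those expressing MyoD M, and labeled fibers F, counting each fiber once. Calculate M/S and F/S over matched volumes. Dividing by S helps offset differences in infection.

Controls should give M/S below 0.05, with over 95% of labeled single cells Pax7+. Increases in both ratios indicate that labeled cells have left quiescence.

The derivation cannot guarantee transduction, and reports from different labs conflict. Measure the labeled proportion of Pax7+ cells beforehand, using TVA-free mice for background and EdU during injections to reveal selection for dividing cells.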